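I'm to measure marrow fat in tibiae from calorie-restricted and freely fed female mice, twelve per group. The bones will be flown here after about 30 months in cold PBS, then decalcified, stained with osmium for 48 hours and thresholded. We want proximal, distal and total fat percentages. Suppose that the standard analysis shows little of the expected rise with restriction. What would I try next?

There's a long gap, with a journey in it, between collecting these samples and measuring what they hold. A scan only counts what has stayed put. If an enclosure opens in the meantime, a full specimen can end up reading like a nearly empty one.

For these tibiae the enclosure is the cortex, which can rupture in the proximal shaft after this sort of history. The evidence is thin on why, since storage and flight haven't been separated. Lost marrow would pull down proximal and total fat, and I might report that restriction had failed. Using percentages wouldn't protect me, as the vacated space still counts as marrow volume. Nor could I take comfort from bright distal staining, because distal fat is spared.

My next move, then, is to score the walls. I'll have the scans coded, remove the contours, bring up the faint cortex and go through all the cross-sections. A bone counts as ruptured only if I see a split with marrow missing or escaping.

Within each diet, I'll compare ruptured with intact bones on either side of the tibia-fibula junction. Undamaged distal regions can stay in if their values agree. Proximal and total results will come from intact bones, and if a diet group has none, I'll report its values as lower bounds.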